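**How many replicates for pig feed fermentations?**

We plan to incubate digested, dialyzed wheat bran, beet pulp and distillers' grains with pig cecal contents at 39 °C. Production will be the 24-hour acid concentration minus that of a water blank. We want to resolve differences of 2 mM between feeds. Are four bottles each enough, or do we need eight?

**Best answer**

First ask what your total contains. When a measurement includes something besides its target, and the blank doesn't, it reads high however often you repeat it. Calipers on small mouse cheek tumors include normal muscle, and averaging never removes it.

Your equivalent would be acid already in the feed, which could create a highly reproducible 2 mM difference without any fermentation.

Acids can survive extensive dialysis of human food digests, and may start high and fall while still appearing produced. I'd suspect your feeds too. Pilot four bottles each, freezing supernatant from every bottle immediately after inoculation. Compare those baselines with the blank's, then subtract the blank's change from each bottle's change. Use the scatter of these corrected values to choose your replicate number.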